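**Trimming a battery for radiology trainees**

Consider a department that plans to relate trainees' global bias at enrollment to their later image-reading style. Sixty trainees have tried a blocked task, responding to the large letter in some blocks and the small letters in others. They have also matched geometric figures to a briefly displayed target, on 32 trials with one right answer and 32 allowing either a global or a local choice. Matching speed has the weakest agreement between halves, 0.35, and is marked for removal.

Keep the matching-speed score until it has been measured twice. Agreement between halves shows how precisely a task captures today's bias, while this project needs a bias that lasts. Instructed letter tasks do well on the first count and badly on the second, correlating only about 0.3-0.4 across a week. Matching without an assigned level can reach roughly 0.7, for choices and, more tentatively, for speed.

The value 0.35 is weak grounds for removal. The length correction, 2h/(1+h), lifts h = 0.35 to 0.52, but medians of eight trials or fewer in sixty people leave that estimate too loose to limit what retest might show.

Repeat the battery after a week. For matching speed, subtract each trainee's median correct global time from the median correct local time. Calculate split-half and between-visit correlations for every score, bootstrapping trainees for intervals. Then estimate stability by dividing retest by the square root of the product of the two corrected reliabilities. Strong halves with weak retest point to transient states. Weak halves with equal or better retest point to a trait that needs more trials.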